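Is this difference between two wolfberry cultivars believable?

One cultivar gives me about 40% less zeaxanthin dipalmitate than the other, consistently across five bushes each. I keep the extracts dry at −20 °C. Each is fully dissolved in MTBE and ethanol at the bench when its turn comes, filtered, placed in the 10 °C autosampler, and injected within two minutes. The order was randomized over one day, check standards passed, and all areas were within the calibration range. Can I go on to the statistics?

Yes, go ahead. A chilled tray can depress zeaxanthin dipalmitate readings when concentrated solutions sit in it for hours, most likely through gradual crystallization. That is why queued extracts of this kind are kept at 20 °C with an antioxidant.

Yours did their waiting dry and were injected within two minutes of loading, which leaves no meaningful time for that slow loss. The tray setting gives you no reason to correct or repeat anything. Compare the contents per gram with Welch's t-test, treating each bush as one replicate, and report the difference with its confidence interval.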